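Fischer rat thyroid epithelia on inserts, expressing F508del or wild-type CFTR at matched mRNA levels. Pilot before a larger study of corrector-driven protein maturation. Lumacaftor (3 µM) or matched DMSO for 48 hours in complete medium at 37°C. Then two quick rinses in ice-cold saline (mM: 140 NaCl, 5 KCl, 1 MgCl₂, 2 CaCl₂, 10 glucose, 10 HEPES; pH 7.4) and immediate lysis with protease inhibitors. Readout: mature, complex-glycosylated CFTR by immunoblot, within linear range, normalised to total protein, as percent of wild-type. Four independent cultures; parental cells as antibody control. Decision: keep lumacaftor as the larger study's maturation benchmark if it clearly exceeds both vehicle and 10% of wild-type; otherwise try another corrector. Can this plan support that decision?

The decision rests on whether the mature CFTR band faithfully reports what accumulated during treatment, so the first concern is the handling between incubator and lysis. Low temperature can itself rescue F508del, but that takes hours of synthesis and trafficking at around 27°C. Ice-cold saline halts traffic through the Golgi, so two quick rinses cannot generate complex-glycosylated protein. The rinses also remove lumacaftor, but rescued CFTR turns over in hours even at 37°C, and immediate lysis with protease inhibitors leaves little opportunity for loss.

Exposure is the next concern, since serum proteins in complete medium will bind some of the drug. That could matter for an estimate of potency. Here, however, the question is whether this regimen makes a useful benchmark in this system, and a weak response would be a valid reason to try something else.

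The measurement could mislead if the antibody recognised another protein, if the strong wild-type band saturated, or if the lines expressed very different amounts of transcript. Parental cells, linear-range detection and matched mRNA address these in turn. More mature protein need not mean proportionally more chloride transport, and it could reflect longer survival as well as better processing, but neither distinction affects its use as a positive benchmark for this readout.

Finally, lumacaftor rescue is expected to be partial and could land near 10% of wild-type. Four independent cultures will show the variability, and the rule requires a clear margin over both vehicle and the threshold. An effect too marginal to resolve with that replication would make a poor benchmark anyway.

The plan can support the decision and should go ahead as written.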